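When you measure antigen presentation after targeted protein degradation, destroying one protein can raise total surface staining of the MHC class I allotype that presents its epitope. In mouse BMC-2 macrophages expressing a degradable model antigen, the degrader dTAG-7 raises total H-2Kb while H-2Db stays flat. If you use the presenting allotype as a negative control, you risk dismissing a specific response as general upregulation. If you normalize to it, you shrink the apparent induction by the total's own fold increase.

The rise requires the antigen, since neither allotype changes in treated parental cells. A likely explanation is that peptide supply normally limits surface class I, although the epitope could instead displace weaker peptides and form longer-lived complexes. The extra epitope presentation itself depends on tag-directed degradation, and it also occurs in DC2.4 and MC57G cells. A rise in the total is not established beyond BMC-2 cells with this antigen, but allowing for one costs little, so do that with other cells, targets and degraders too.

Sample early. In BMC-2 cells, the specific peptide–MHC signal peaks about two hours after degrader addition and then slowly returns to baseline, so a late endpoint underestimates it. One workable design compares 1 µM dTAG-7 with 0.1% DMSO, using treatments from 30 minutes to 30 hours, including 2 hours.

Treat both antigen-expressing and antigen-free parental cells. Stain separately for the specific complex, the presenting allotype and an allotype that does not bind the epitope. For a tagged antigen, include cells expressing it without the degradation tag, where neither antigen abundance nor epitope presentation should change.

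Flat totals are still the right expectation in antigen-free cells and for an allotype that binds none of the target's peptides. If totals rise in antigen-free cells, look for a broader drug effect. If both allotypes rise only in expressing cells, consider additional target peptides or consequences of losing the target. The presenting allotype can serve as a reference at time points where you have shown that it stays flat. Comparing the unnormalized epitope signal with vehicle shows whether the specific complex increases, whatever the total does.

Subtract the fluorescence of stained antigen-free cells from the epitope signal, then calculate the degrader-dependent percentage as 100 × (1 − untreated/treated). Report the presenting allotype's total as a separate result instead of dividing by it, and judge specificity from the antigen-free cells, the untagged antigen and the non-presenting allotype.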